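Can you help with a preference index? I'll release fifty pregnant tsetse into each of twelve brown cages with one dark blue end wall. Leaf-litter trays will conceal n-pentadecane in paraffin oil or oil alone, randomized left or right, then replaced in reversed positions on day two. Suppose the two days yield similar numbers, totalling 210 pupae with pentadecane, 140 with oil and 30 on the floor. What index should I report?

A two-choice index compares the pupae deposited in the two trays, as (treated − control)/(treated + control). Tsetse are drawn to dark blue, so the wall could favour one end, but each treatment spends a day in each position and the two days contribute similar numbers. Any pull from the wall is therefore shared about equally and would not create a preference for pentadecane.

Report (210 − 140)/350 = +0.20, a modest preference, with 60% of tray pupae in the pentadecane trays. List the 30 floor pupae separately, as about 8% of all 380, and calculate the confidence interval using the twelve cages as replicates, pooling both days within each cage.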